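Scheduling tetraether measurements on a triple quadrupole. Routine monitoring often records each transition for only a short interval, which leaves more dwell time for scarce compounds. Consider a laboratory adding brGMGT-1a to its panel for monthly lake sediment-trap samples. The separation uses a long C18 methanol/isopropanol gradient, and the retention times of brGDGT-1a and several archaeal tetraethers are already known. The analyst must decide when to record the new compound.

The initial interval should span brGDGT-1a and extend comfortably beyond the following minute. Expect brGMGT-1a to crest twice, around 0.4 and 0.7 minutes behind its unbridged counterpart. Scheduling it early, by analogy with bridged isoprenoids, risks never recording it.

Support for these timings is limited to one chromatographic method. Before narrowing the interval, run a characterised extract unscheduled and collect product-ion scans of m/z 1020.0. Suppressed loss of a whole alkyl chain distinguishes the target from its isomer brGDGT-1b. Set the final limits to enclose both confirmed maxima.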